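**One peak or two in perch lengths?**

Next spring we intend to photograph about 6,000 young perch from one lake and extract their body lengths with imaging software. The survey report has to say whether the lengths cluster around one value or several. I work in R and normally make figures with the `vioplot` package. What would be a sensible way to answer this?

**Best answer**

Most people would call `vioplot(length_mm)` and count bulges. However, its defaults merge two equally numerous Gaussian groups about 2.5 within-group standard deviations apart, even with tens of thousands of fish.

Run Hartigan's dip test, `diptest::dip.test(length_mm)`, on the unrounded lengths, then redraw them with ggplot2's `geom_violin`. When neither suggests several peaks, your wording should be "no evidence of multimodality", rather than "unimodal". When a small p-value comes with several peaks in the redrawn figure, ignore the original bulge and report multimodal lengths, citing the test and plotting function.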